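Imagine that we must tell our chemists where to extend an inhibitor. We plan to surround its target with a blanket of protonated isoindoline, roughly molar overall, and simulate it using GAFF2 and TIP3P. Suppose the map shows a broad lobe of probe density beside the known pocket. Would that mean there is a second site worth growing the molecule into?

Ordinarily we read density as affinity, but that assumes a mixed solution. Started this way, this probe mixes unevenly despite its charge, so the lobe could be a clump. Run scattered probes and counterions without protein for about 20 ns. If clusters persist, first try a ring-centre dummy atom that repels only other probes, with Rmin = 12 Å and ε = 0.0001 kcal/mol, and compare otherwise identical runs. Then remap from a dispersed start. Send the chemists after that lobe only if it survives with the bulk evenly mixed.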